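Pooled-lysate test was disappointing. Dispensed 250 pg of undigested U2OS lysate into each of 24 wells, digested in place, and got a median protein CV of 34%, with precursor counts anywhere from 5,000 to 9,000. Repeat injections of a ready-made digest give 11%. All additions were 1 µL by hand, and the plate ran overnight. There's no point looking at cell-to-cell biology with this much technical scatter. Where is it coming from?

My best bet is inconsistent volume, from hand pipetting and evaporation. The 11% CV largely clears the LC-MS, but repeat injections don't test pickup from nearly dry wells. A 1 µL drop can miss the sample or dry during digestion or the overnight queue. Use one master mix, spin after every addition, and digest tightly sealed with a heated lid. Then dilute to 4 to 5 µL, reseal, hold at 4 to 8 °C and inject nearly all of it, checking needle height first.

Next is adsorption, since intact protein at 250 pg/µL is readily lost to tubes, tips and wells. Use low-bind plastic, include about 0.02% DDM in every dilution, and dilute just before dispensing. Shear or nuclease-treat the stock if it's viscous.

Third is uneven digestion. Try 2 ng of trypsin/Lys-C per well in 50 to 100 mM TEAB, pH 8.5, for two hours at 37 °C.

Before making another plate, plot total peptide signal against injection order and well position. A decline overnight suggests evaporation or adsorption in the autosampler, while weak edge wells suggest drying during digestion. If trypsin autolysis peaks fall with the sample signal, suspect pickup or enzyme delivery. If they hold steady, suspect lysate delivery or loss. More missed cleavages in weak wells point to digestion. Also recalculate both CVs on the same consistently detected proteins, after normalisation.

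Then run three sets of eight wells in random order: ready-made digest dispensed at final volume, the same digest taken through all additions and incubation, and lysate digested in place. The first set to show high scatter implicates storage and injection, handling, or protein loss and digestion, respectively.

A median CV of 15 to 20% is a reasonable target. If you can't get there, use 2 µL additions or borrow a nanolitre dispenser. Practising with dye first will quickly reveal drops left on tips and walls.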